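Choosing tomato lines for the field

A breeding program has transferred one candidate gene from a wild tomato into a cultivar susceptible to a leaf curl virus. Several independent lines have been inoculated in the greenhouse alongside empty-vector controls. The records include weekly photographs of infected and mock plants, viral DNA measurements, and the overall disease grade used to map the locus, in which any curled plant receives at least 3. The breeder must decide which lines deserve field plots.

These lines carry just one donor gene, yet curling alone sets a floor under their grade. One gene can cut virus tenfold or more and suppress yellowing while barely changing curling, so selecting on this grade could discard useful lines. Rescore the photographs blind against mocks, giving each symptom its own 1 to 5 score. Never sum the scores or take their maximum. Compare each with the empty-vector controls, and advance lines that reproducibly show less virus and at least one milder symptom. Record remaining symptoms as incomplete protection, without demanding the wild parent's health.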